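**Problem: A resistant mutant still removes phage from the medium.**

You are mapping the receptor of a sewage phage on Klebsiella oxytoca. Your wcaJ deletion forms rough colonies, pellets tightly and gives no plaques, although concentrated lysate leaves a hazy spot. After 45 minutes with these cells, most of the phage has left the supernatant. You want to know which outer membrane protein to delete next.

The only evidence that the capsule is gone is the appearance of one mutant, which reports bulk capsule alone. Even ΔwcaJ cells can keep large polysaccharide and adsorb most phage within an hour, while an equally rough mutant binds almost none. Your choice of knockout could shift the result about tenfold.

**Remedy**

1. Most importantly, test the wild type beside at least two different capsule mutants. Add a spontaneous rough, resistant isolate if available.
2. Extract about 10⁹ CFU of each with hot phenol and water. Remove protein and nucleic acid, precipitate with ethanol, remove lipopolysaccharide (LPS) by ultracentrifugation, and dialyse.
3. Run 12% SDS-PAGE, stain with alcian blue, and look for material above roughly 250 kDa. Compare sizes, since rising LPS can mask falling capsule in a total measurement. Silver-stain LPS separately.
4. Follow adsorption at matched cell densities for 60 minutes, including a 10-minute sample. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre). Stop productive hosts before progeny emerge.
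5. Score spots and plaques separately, because haze may reflect enzyme activity.

**Interpretation**

If binding climbs only in mutants with large polymer, suspect residual polysaccharide. If a mutant keeps its LPS and candidate proteins yet barely binds, those alone are probably insufficient. If binding persists without detectable polymer, test your protein candidates in double mutants. Check assignments by complementation and by measuring neighbouring gene expression.

**Limits**

The evidence is correlational and laboratories report mixed results, so check your own strain. Alcian blue is not capsule-specific, so confirm any band with capsule antiserum or a specific depolymerase. Until you have a gel, report the adsorption and state that residual capsular material has not been excluded.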